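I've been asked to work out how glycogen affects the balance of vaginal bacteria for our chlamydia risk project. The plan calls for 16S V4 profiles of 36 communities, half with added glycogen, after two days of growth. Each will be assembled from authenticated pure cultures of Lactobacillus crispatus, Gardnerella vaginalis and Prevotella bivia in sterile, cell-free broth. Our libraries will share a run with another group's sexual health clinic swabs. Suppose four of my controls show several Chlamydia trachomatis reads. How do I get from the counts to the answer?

A few reads in a 16S table can come either from DNA in the original specimen or from other samples processed with it. That matters when the specimen comes from a high-risk woman with a negative clinical chlamydia test. There, going by a small number of independently confirmed cases, the reads can reflect chlamydial DNA that her test overlooked.

My controls are tubes of sterile broth inoculated with three known pure cultures. They contain no patient material, and C. trachomatis needs host cells to grow. There is no donor whose infection, past infection or recent exposure could have gone undetected, and no diagnostic label to correct. The clinic libraries are an obvious source of stray reads, so I can treat mine as technical background in the normal way.

1. I will demultiplex, trim, denoise and merge the reads, then remove chimeras with our standard pipeline.
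2. I will match the variants to the three organisms that went into the tubes.
3. I will remove trace variants from outside that set, including the chlamydial ones, and apply our usual minimum library depth.
4. For each culture, I will divide each member's reads by the total retained reads to get its relative abundance.
5. I will plot those proportions by treatment and test the difference in composition by PERMANOVA, with each independently grown culture as one replicate.
6. I will report the change in the L. crispatus share with a confidence interval, since that expresses the balance I was asked about.

The four cultures stay in the control group with their stray reads filtered out, and I will compare the 18 controls with the 18 glycogen cultures as designed.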